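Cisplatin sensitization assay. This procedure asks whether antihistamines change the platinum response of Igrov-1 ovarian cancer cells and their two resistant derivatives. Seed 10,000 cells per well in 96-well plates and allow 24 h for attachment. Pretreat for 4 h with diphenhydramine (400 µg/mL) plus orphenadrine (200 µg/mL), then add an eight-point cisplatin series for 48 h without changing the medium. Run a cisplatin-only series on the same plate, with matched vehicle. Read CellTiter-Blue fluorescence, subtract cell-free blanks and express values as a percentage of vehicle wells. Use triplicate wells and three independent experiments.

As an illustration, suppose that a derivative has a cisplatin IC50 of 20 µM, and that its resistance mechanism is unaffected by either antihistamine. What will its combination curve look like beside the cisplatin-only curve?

I'll convert the doses first. Diphenhydramine at 400 µg/mL is roughly 1.5 mM, and orphenadrine at 200 µg/mL is roughly 0.7 mM. That is over 2 mM of lipophilic amine, about a hundred times the cisplatin IC50, left on for 52 h.

Could the cells tolerate it? These weak bases accumulate in lysosomes and disturb membranes and mitochondria, typically killing cultured cells at roughly tens to hundreds of micromolar over two days. I would need this line to be several times more tolerant, even allowing for serum binding, and platinum resistance gives no reason to expect that. Much of the damage could occur before cisplatin is added. Since the reference wells contain only vehicle, all that toxicity will appear in the combination curve.

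I therefore expect cisplatin alone to give a normal sigmoid crossing 50% at 20 µM, while the combination lies nearly flat and close to zero from the lowest dose. It will have no meaningful IC50 and could look like dramatic sensitization despite unchanged resistance. I would titrate the mixture alone for 52 h in each line, choose doses retaining about 90% viability, and normalize the combination to antihistamine-only wells. With independent effects, the curves should then overlap at an IC50 near 20 µM.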